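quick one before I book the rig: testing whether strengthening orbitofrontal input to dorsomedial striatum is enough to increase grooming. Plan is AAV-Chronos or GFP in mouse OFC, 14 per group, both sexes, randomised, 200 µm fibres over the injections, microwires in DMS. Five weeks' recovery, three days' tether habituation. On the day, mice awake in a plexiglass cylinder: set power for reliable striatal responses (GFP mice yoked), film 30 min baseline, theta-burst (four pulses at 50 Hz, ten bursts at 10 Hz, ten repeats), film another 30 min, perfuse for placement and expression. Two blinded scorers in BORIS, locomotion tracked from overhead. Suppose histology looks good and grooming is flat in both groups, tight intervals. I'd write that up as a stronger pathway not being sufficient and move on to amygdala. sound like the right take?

Let's start with the light and work towards the claim. Light drives Chronos in OFC, spikes travel to DMS, the bursts are supposed to leave those synapses stronger, and we then look for more grooming. Histology establishes expression and placement, while setting the power establishes that the pathway responds before induction. Nothing yet shows that it is stronger afterwards.

Several worries are small. Chronos is fast enough for 50 Hz, and five weeks is ample for expression. Yoked GFP mice cover heating and visible light, habituation reduces tether stress, and overhead tracking would reveal locomotion crowding out grooming. Illuminating cell bodies also recruits other OFC outputs, which limits specificity, but that would matter most if grooming changed.

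The serious uncertainty is what the bursts leave behind. Corticostriatal synapses can potentiate, depress or stay unchanged after patterned stimulation, depending on dopamine, postsynaptic depolarisation and endocannabinoid signalling. Calling the pattern theta-burst does not fix the direction in an awake mouse, and any increase could fade within minutes. Flat grooming could therefore come from a pathway that was strengthened, untouched or weakened. Tight intervals describe the behaviour precisely without separating those possibilities. Fortunately, the DMS microwires can separate them, provided we record before perfusion.

I am confident that the proposed write-up risks rejecting an idea we never tested, so I would book the rig with one addition. We should deliver sparse test pulses at a fixed, submaximal power throughout both filming periods, matched in the GFP mice, and compare the early evoked striatal response before and after induction. If that response stays elevated while grooming remains flat, we can say that this degree of strengthening was insufficient to increase grooming over thirty minutes, leaving repeated induction over days open. If it stays level or falls, we can say only that this stimulation protocol did not change grooming, and moving to the amygdala on that basis would be premature.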